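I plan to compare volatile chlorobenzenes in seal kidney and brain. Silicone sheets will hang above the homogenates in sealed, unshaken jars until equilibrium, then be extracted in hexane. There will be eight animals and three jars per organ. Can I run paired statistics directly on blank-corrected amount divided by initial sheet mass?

Dividing a whole extract by polymer mass assumes that the polymer held all of it. If another material comes along carrying analyte, the result is too high, and unequal carryover can produce a convincing paired difference.

That happens when sheets lie in tissue. They absorb lipid, apparently about twice as much from kidney as from the fattier brain, and each must be corrected using its own weight gain.

But that transfer requires contact, and your sheets hang above the sample. Chlorobenzenes cross the air gap, whereas storage fats and membrane lipids are effectively involatile. Use amount over initial mass, average the three jars for each organ, and run the paired analysis across your eight animals.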